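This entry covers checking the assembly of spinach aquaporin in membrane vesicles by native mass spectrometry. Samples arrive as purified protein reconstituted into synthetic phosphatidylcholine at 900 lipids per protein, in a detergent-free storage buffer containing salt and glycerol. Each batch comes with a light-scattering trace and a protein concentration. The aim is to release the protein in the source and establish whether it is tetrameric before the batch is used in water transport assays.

Most people would remove the glycerol and add a strong supercharger, which is correct here.

1. Confirm the lipid ratio. Mild, stabilizing 5% glycerol suits aggregation-prone native vesicles with about 30–50 lipids per protein. At 900, that crowding is absent and much more lipid needs dispersing.
2. Exchange into ammonium acetate, because storage additives broaden peaks.
3. Add 0.1% 3-nitrobenzyl alcohol, since stronger supercharging helps free protein from lipid-rich bilayers.
4. Use the gentlest activation that resolves peaks, to preserve the assembly, and compare its mass with four subunits.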